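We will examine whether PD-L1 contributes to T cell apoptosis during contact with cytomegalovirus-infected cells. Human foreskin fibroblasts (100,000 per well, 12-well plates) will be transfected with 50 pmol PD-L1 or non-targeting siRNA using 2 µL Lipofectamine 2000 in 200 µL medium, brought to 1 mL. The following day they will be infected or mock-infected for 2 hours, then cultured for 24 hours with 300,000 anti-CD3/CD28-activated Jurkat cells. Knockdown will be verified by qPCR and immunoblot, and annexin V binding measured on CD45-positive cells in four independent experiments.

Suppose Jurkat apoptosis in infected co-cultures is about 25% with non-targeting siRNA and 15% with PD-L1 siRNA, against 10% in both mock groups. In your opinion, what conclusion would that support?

We can start by subtracting the baselines. Infection adds 15 percentage points of apoptosis with control siRNA and 5 with PD-L1 siRNA, so knockdown removes about two thirds of the excess.

Could transfection simply leave us with fewer healthy fibroblasts? We are using 50 nM siRNA and 2 µL of lipid per mL, which are ordinary doses, and both arms receive them. To explain the result, the PD-L1 sequence would have to selectively eliminate a large share of the infected cells, roughly two thirds if killing scales with their number. That is unlikely and would be obvious in the monolayer.

Could that sequence instead reduce infection through an off-target effect? Again, we would need a substantial reduction, and nothing here suggests one. A second siRNA and immediate-early antigen staining would strengthen the attribution.

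With knockdown confirmed, we can conclude that fibroblast PD-L1 contributes to the increased apoptosis of activated Jurkat cells in infected co-cultures, with no detectable effect on their baseline apoptosis. The remaining five points could reflect residual PD-L1 or other death signals, so the result supports a substantial contribution without showing that PD-L1 is the sole cause.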